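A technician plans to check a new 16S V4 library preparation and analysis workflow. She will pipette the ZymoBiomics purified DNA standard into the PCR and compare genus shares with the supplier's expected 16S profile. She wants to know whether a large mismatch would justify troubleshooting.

1. When can a mock mismatch unfairly condemn a method?

Certain ATCC 20-strain whole-cell material gives excess V4 *Bacillus* across extraction kits that recover another mock reasonably well. Kit comparisons therefore use two suppliers' mocks, reporting and setting aside one that all kits severely distort alike.

2. Does that concern apply here?

No. Her standard is purified Zymo DNA, so neither that material nor extraction is involved.

3. What should she do about a large mismatch?

She should take it at face value and troubleshoot her primers, PCR conditions and analysis.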